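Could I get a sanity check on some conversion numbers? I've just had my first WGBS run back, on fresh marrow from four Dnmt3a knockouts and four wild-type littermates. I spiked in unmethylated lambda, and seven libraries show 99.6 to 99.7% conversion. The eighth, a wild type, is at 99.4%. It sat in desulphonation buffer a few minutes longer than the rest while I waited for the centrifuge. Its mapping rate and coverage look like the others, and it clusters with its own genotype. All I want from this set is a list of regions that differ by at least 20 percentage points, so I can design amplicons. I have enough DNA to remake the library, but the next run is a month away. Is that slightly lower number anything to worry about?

No, 99.4% is fine, and I'd keep the library. The extra 0.2 to 0.3% of unconverted cytosines raises apparent methylation by at most about 0.3 percentage points in one of four wild types, which is negligible against a 20 point threshold.

The longer desulphonation is unlikely to be responsible. Its main risk is DNA damage, and your normal mapping and coverage show no sign of that.

Go ahead and call regions with all eight. For the amplicons, favour regions with several well-covered CpGs and a consistent difference across animals. Keep products around 150 to 300 bp, and place primers over CpG-free sequence containing several non-CpG cytosines, so that they select converted DNA regardless of methylation.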